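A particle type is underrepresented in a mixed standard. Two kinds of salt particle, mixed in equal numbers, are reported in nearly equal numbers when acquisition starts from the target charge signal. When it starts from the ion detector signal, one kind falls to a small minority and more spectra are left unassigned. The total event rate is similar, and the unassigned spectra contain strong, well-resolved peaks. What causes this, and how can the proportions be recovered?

The likeliest cause is a lost identifying peak. Target charge marks the impact, whereas the detector triggers on the first sufficiently strong ion peak, omitting it and everything lighter. A salt that needs that peak goes unassigned, while one with recognised heavier clusters survives. To check, crop your target-triggered spectra just after that peak and reclassify.

If the same salt drops out, count both kinds and the total from target-triggered spectra only, or reacquire with enough pretrigger recording to include the impact.

Detector triggering also shifts time zero, which can give one salt the wrong mass scale. Recalibrate each spectrum using t = t0 + k√(m/z). Keep k from the target-triggered run and fit t0 against each salt's pattern, requiring at least three matching peaks. Then reclassify, ignoring early peaks that may be cut off. Try twenty unassigned spectra first: a simple time shift should align them with the missing salt. If enough diagnostic peaks remain, the proportions should approach 50:50 as the unassigned pool shrinks.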